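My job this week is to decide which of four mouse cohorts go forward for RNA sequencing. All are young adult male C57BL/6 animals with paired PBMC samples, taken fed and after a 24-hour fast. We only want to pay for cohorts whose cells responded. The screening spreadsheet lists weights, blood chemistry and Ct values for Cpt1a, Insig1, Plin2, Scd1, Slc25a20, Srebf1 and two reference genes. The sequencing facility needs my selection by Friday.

My selection depends on what I count as a response. Requiring PPARα targets to rise, as I would for human PBMCs, could discard every good cohort. After this fast in mice, Cpt1a and Slc25a20 lack a clear increase and Plin2 decreases. I will therefore select on SREBP-1 pathway repression, meaning reduced Srebf1, Insig1 and Scd1.

1. I will verify each fast from reduced glucose and insulin, β-hydroxybutyrate close to 1 mM and weight loss of around 13%.
2. I will subtract the average of the two reference Cts from each target Ct, take fasted minus fed to obtain ΔΔCt, and convert it to 2^(−ΔΔCt).
3. I will submit verified cohorts in which all three genes fall below one at group level. A weak individual decline may simply reflect low starting expression.
4. I will hold cohorts with a flat panel while checking for partly fasted baselines, detection problems and shifts in cell populations.

Other groups have had mixed results with these markers. Before excluding anything, I will check the rule against our cohort with the best documented feeding and fasting.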